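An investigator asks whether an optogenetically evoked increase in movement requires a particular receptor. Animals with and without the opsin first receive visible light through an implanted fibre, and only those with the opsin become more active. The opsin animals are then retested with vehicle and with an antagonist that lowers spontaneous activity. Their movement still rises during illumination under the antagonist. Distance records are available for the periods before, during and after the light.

**The opsin-free animals never received the antagonist. Why does that matter?**

A drug can change the response to light delivery itself. Animals that normally ignore the light may move when it comes on, making a blocked optogenetic effect look intact. Neither drug-free controls nor dark periods test that combination. The evidence is narrow and arousal is only a proposed explanation, so the response must be measured in each setup.

**What should the investigator run and calculate?**

Both groups need vehicle and antagonist sessions with the same light sequence, power and previous exposure. For each session, Δ is distance per minute during light minus that at baseline, left in its original units. After checking whether the drug changes Δ in controls, the investigator calculates S = mean Δ(opsin) − mean Δ(control) for each treatment, with confidence intervals.

**Which conclusions would those numbers permit?**

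A reliably positive S(drug) shows that some opsin-specific effect survives, while a reliably negative S(drug) − S(vehicle) shows attenuation. If both drugged groups rise and S(drug) has a wide interval spanning zero, survival has not been shown, and that alone does not prove blockade either.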